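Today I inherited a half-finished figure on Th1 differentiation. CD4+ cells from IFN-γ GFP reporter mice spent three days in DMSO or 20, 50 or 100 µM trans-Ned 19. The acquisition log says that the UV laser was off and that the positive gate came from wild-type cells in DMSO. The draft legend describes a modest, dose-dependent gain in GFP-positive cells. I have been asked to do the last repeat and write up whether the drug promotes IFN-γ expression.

The wild-type cells that defined the gate never received the drug. Trans-Ned 19 fluoresces, and turning off UV doesn't necessarily keep it out of the GFP channel. If it lifts the negative population, more cells will spill over that boundary at each higher dose. Another identical repeat would simply repeat the bias, so for now I consider the gain unresolved.

The essential change is to grow wild-type cells in DMSO and at 20, 50 and 100 µM beside the reporters, with the same activation, three-day exposure, washes and voltages. I'll keep the UV laser and its channels out of use and look for drug signal in every other detector. Then I'll draw a boundary at the 99.5th percentile of each wild-type sample. Reporters at 20 µM get the 20 µM boundary, and likewise for the others. For any intensity panel, I'll subtract the same-dose wild-type median in linear units, since real positives carry drug too.

I can't borrow a correction factor. The evidence comes from one laboratory, and I have to measure the size of the problem here. Laying the old DMSO gate over each treated wild-type sample gives me the false-positive fraction, f. Should f grow as much as the reporter fraction, background could explain the entire figure. I'll also put the old-gate reporter fractions through (observed − f)/(1 − f). As long as true positives sit above that gate, the answers should land near my separately gated values. If the wild-type cells stay put at all doses, the single gate was fine.

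There could still be real induction on top of background. I'll save supernatants for an IFN-γ ELISA and test any remaining effect with BZ194, allowing for its roughly tenfold higher working concentrations. Finally, I'll include a far-red division dye. I expect 50 µM to slow proliferation and 100 µM to stop it, so I must interpret their cytokine results separately.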